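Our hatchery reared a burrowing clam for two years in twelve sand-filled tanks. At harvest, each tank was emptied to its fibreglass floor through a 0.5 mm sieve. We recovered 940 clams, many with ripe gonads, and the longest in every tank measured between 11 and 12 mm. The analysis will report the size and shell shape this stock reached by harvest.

A shared size ceiling can mislead when shallow or small samples leave deeply buried or rare large clams uncollected. Here all the sand passed through the sieve, so the largest animals are in hand, and the question concerns only size at harvest. We will use the measurements directly. For each tank, we will report median, range and maximum length, together with height-to-length ratios and the sizes of ripe animals. We will then summarise across tanks and photograph typical and largest shells, with no qualification about missed individuals.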